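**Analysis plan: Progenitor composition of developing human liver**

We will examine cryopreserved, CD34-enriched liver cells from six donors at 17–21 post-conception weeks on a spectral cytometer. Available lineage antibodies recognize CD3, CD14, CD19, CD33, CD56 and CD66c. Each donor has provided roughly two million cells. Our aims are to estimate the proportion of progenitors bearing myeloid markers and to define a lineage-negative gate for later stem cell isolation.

**Working expectation.** We anticipate substantial CD66c and CD33 positivity, potentially exceeding half of CD34+ cells for each. Reading CD66c as a rare granulocyte marker, as in postnatal marrow, would inflate commitment estimates and could discard stem cells. No lineage exclusion will therefore precede step 5.

1. **Pilot staining.** Every lineage antibody will occupy a separate channel so that losses can be attributed. The panel will also contain a viability dye, CD34, CD38, CD45RA, CD90, CD49f, CD201 and GPI-80.

2. **Controls.** After Fc blocking, fetal fluorescence-minus-one tubes will define positivity, because the dominant peak may be stained. Adult blood mononuclear cells will provide an intensity reference. Doubtful signals will prompt a review of titration and unmixing, followed by a second clone.

3. **Visualization.** We will apply asinh(x/cofactor), adjusting the cofactor until background forms a single peak. Each sample will contribute equally many live singlets to one UMAP, and we will verify that fetal clusters draw on several donors.

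4. **Mapping.** Lineage signals will be displayed over the CD34+CD38−CD45RA− region, particularly where stem cell markers converge. Each donor's two-parameter plots must confirm any overlap. Continuous staining will be summarized by both median intensity and percentage positive.

5. **Primary decision.** For every proposed exclusion, loss will equal the number of CD34+CD38−CD45RA−CD90+CD49f+ cells removed divided by the number originally present. CD66c and CD33 will be omitted from dump channels and depletion reagents, including purchased kits, unless loss is negligible in every donor.

6. **Acquisition.** The smallest pilot gate, possibly CD66c−CD33−, will determine input. We will count it directly because the markers may covary. Input will equal target events/(gate frequency × viability × CD34 purity × recovery).

**Interpretation.** Existing evidence is limited and offers no reference percentages. Claims about commitment or engraftment will require functional assays on sorted fractions, and other ages, tissues or clones will need new measurements.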